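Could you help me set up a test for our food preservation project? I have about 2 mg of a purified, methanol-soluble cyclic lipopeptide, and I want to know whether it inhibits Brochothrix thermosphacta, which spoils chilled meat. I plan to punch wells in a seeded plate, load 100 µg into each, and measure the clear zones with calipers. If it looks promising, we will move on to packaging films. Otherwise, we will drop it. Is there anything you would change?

I would replace the single load with a wide range of doses. A heavy load seems the safest test, but one cyclic depsipeptide gives its largest zone at about 5 µg per well and no zone at ten times that. Your plan would discard such a compound. The behavior is known only for that peptide against one strain of Lysinibacillus sphaericus, and its cause is unknown, so your own plates must show whether it applies to your spoilage organism.

Make one stock at 2 mg/mL in methanol, and prepare dilutions at 1,000, 100, 10 and 1 µg/mL. Put 50 µL of each solution, including the stock, into 7 mm wells. This gives 100, 50, 5, 0.5 and 0.05 µg per well. Run triplicates and a methanol-only control. Keep the volume fixed and write down both mass and concentration, because nobody has established which one governs the loss of activity. Don't simply switch to one small dose, since too little peptide also gives a blank.

Then read all the doses together. If the zones grow or level off, analyze them in the usual way within the range you tested.

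If a weaker well inhibits more than a stronger one, add doses in between until you have located both ends of the active range. Repeat any high-dose blanks on the same plate as an active dilution of the same stock, which rules out dead material or an insensitive lawn. Report the lowest active, best and highest active doses, and don't force a rising or saturating curve through the decline.

If every well is blank, record no activity at those doses in this assay. That is the only result on which I would drop the peptide as inactive. If any dose reproducibly gives a zone that methanol alone does not, keep it in the project.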